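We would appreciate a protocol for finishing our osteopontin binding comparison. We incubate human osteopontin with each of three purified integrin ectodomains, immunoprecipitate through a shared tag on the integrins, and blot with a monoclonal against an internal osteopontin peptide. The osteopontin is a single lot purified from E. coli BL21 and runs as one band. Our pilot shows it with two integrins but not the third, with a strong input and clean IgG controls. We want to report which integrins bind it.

Go ahead with a standard comparison using your monoclonal. A blank lane can mislead when the prey is a mixture of differently modified forms, since one partner may collect a form that the antibody cannot see. Osteopontin from milk or mammalian cells is glycosylated and phosphorylated, and would warrant antibodies to separate epitopes. Your bacterial lot lacks those modifications, so each integrin encounters the same polypeptide with the same epitope.

1. Set up equal molar amounts of the three integrins, and add the same amount of osteopontin to each. Keep buffer, divalent cations, temperature and incubation time identical. Save a known fraction as input.
2. Prepare a control IgG precipitation for each mixture, plus an anti-tag precipitation containing osteopontin without integrin.
3. Capture with equal bead volumes. Wash all samples alike, keeping the cations in the wash buffer because integrin binding depends on them.
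4. Elute by heating in reducing SDS sample buffer. Run equal fractions beside the controls and a dilution series of the input, then transfer.
5. Probe with your monoclonal, using a secondary that avoids the precipitating IgG chains. Detect the shared tag as well to confirm recovery of each integrin.
6. Image whole lanes without saturation. Calculate relative binding as the osteopontin signal minus its IgG control signal, divided by the recovered integrin signal. Confirm that the sample without integrin stays at background.
7. Repeat with independently assembled reactions, and show every replicate. Call binding when the signal reproducibly exceeds both controls.

If the third integrin is captured well and its lane remains at background, report no detectable binding under these conditions, with the detection limit estimated from your input dilutions. Name the expression host in the report, because native osteopontin may bind differently.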